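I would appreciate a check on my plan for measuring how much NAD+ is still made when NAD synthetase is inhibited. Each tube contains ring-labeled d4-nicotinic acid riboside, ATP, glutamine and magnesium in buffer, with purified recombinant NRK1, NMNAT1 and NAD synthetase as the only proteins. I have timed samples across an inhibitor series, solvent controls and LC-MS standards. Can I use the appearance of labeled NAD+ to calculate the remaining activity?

Your signal arises through three consecutive reactions. NRK1 phosphorylates the riboside, NMNAT1 adds the adenylyl group, and the synthetase converts the acid to an amide. The labeled ring stays attached throughout.

Label counting can fail in tissue such as intestine when the synthetase is blocked. There, BST1 can trade the riboside's labeled base for endogenous nicotinamide and feed an unlabeled route to NAD+. Your tubes contain just three purified enzymes, with neither BST1 nor a nicotinamide supply, so that route is absent. Labeled NAD+ is the right readout, and you can proceed as planned.

1. Calibrate the NAD+ response in quenched reaction buffer, and check that the inhibitor does not suppress ionization. Otherwise, a weaker signal could pass for lower activity.
2. Integrate M+4 NAD+ and allow for the stated isotopic purity of your substrate. The shift to M+3 seen in living cells requires redox cycling, which your mixture does not support.
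3. Confirm that your chromatography separates NAD+ from nicotinic acid adenine dinucleotide. This intermediate differs by only about one mass unit and may accumulate behind the inhibited step.
4. Subtract the background in a time-zero sample or a blank without synthetase.
5. Plot product concentration against time, and fit the linear portion after any initial lag. Use independently prepared reactions to estimate the uncertainty.
6. Verify that the synthetase limits the rate. Doubling its amount should roughly double the slope, while adding more of the two upstream enzymes should change little, with or without inhibitor.
7. Calculate remaining activity as 100 × (slope with inhibitor)/(slope with solvent), and plot it against inhibitor concentration.

If labeled product becomes undetectable, report that NAD+ synthesis fell below your detection limit under these conditions.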